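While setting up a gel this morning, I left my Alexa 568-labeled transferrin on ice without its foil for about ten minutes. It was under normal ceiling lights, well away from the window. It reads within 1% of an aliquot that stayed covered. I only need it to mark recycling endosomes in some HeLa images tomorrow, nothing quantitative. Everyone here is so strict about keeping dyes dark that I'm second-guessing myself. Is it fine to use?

Yes, it's fine to use. Alexa 568 is a photostable dye, and ten minutes under ceiling lights is a tiny dose compared with what it will get on the microscope. Your comparison confirms it, since a 1% difference is within ordinary measurement error. The foil habit is there to prevent exposure adding up over hours or days, and to protect more fragile dyes.

Put the foil back on, keep it at 4 °C overnight, and use it at your usual concentration tomorrow.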